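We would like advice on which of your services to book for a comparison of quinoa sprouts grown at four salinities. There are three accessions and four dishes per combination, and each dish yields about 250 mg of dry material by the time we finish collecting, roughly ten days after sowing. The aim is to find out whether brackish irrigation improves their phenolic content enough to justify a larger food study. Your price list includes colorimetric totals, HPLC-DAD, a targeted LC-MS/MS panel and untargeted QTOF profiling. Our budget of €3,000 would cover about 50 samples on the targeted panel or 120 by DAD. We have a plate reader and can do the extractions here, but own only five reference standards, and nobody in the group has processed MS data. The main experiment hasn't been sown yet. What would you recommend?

Book HPLC-DAD for all 48 dishes (about €1,200), and run Folin totals on your own plate reader. Then put 12 extracts, one per combination, through the targeted panel (about €720, confirming that data processing is included) to help identify peaks your standards miss. QTOF can wait for the larger study.

- Extract 50 mg in 80% methanol, keeping the remaining powder and budget for bound phenolics or a repeat.
- Salt delays germination, so harvest at one stage until every dish finishes, recording dates. A fixed cutoff would select only the fastest salted sprouts. If picking spans many days, weigh and store early and late picks separately, since a changed mix can mimic a salt response.
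- Report phenolics per dish as well as per gram, since stunting can raise concentration while lowering yield.

Run a few trial extracts first. If early and late profiles differ, compare salinities within each (96 DAD samples, about €2,400) and halve the targeted set. Otherwise pool them. If the DAD peaks overlap badly, use the targeted panel throughout (about €2,880 for 48 samples).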